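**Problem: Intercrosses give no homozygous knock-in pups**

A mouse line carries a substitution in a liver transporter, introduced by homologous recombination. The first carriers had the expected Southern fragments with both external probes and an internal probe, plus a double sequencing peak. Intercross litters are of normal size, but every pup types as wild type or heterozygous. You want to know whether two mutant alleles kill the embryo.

**Possible cause**

The homozygotes may be alive and mistyped. Targeting can duplicate a stretch longer than the probed fragments, leaving normal and mutant copies in tandem. Every carrier then shows both bands and both bases, even with two targeted chromosomes. The original validation would miss this because heterozygotes are expected to contain normal sequence. How commonly it happens is not established, so let the first two tests decide.

**Diagnosis**

1. Measure dosage in stored pup DNA before dissecting embryos. Use digital PCR for a sequence common to both versions and an unlinked reference. Divide each pup's target/reference ratio by the wild-type ratio and multiply by 2. With clean replacement, every pup has two copies. With one retained copy per targeted chromosome, heterozygotes have three and homozygotes have four. Do not substitute Sanger peak heights, which are too imprecise.

2. Mate carriers to a null line in which the assayed region is deleted or gives a distinct band. Knock-in/null offspring should lack the normal band. If it persists, the targeted chromosome carries normal sequence.

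**If either test is abnormal**

3. Sequence the genome, ideally from a four-copy animal. Look for twice the usual depth and roughly 50% mutant reads instead of 100%. Map extent and orientation from coverage boundaries and junction reads.

4. Establish which repeat is mutated by pulsed-field Southern blotting. Cut at a rare site found only in the engineered copy, and compare the sizes with predictions for each order.

5. Sequence liver cDNA from homozygous or knock-in/null mice. Unless you have a mutation-specific antibody, quantify both proteins by targeted mass spectrometry with labelled peptides, since neither total output nor transcript proportions establish the mixture. Check the interval for other genes, including those inside introns, whose extra dosage could cause a phenotype.

**If the tests support replacement**

Investigate lethality with timed matings. Until then, claim only that the mutation is present and the fragments fit correct targeting.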